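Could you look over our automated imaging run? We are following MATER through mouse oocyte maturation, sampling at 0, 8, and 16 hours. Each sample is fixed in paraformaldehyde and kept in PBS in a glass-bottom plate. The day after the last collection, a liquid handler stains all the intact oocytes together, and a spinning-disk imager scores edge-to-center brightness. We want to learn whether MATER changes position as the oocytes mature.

Stain each time point as soon as it is fixed and permeabilized, with one hour of primary at room temperature. Overnight waiting, in PBS or antibody, can give lattice proteins like MATER an artificial bright edge on any microscope. Your earliest samples wait longest, so storage could masquerade as maturation. To batch the remaining steps, hold cells after the primary in 4 °C buffer, overnight at most. Findings are few and vary by lab, so include duplicate wells left overnight before staining. If their edge-to-center scores rise, storage is distorting your readout.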